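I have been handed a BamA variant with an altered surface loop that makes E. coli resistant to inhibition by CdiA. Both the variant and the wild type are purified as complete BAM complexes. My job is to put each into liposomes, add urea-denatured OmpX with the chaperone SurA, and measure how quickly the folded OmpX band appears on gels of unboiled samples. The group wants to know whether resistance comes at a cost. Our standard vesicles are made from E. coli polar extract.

With CdiA in the project description, I should think about the lipid before starting. Extract is a bad choice when the readout is CdiA's own insertion and self-cleavage. There BamA seems to be only a docking site, and CdiA needs a bilayer it can enter by itself, preferably DMPC. Good folding activity would not justify using extract for that experiment.

My tubes, though, will contain no CdiA. The substrate is OmpX, and the activity I am measuring is BAM-catalysed barrel folding, which is exactly what extract is known to support. It also keeps unassisted folding slow, which will help me attribute the signal to the complex. I will keep our standard vesicles.

I will reconstitute both complexes from the same lipid batch, check on a gel that they contain matching amounts of BAM, and prepare empty vesicles too. After adding OmpX and SurA, I will take timed samples and calculate folded/(folded + unfolded) for each. Comparing the rates across independent reconstitutions will tell me whether the loop change impairs folding of this substrate.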